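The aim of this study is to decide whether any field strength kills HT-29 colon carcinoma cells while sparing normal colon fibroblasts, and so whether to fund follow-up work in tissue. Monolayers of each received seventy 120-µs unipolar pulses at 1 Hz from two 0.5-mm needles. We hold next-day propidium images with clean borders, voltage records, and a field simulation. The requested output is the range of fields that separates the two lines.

The pairing of 120-µs pulses with a thin cathode stands out, as does the next-day staining. From about 100 µs, lethal trains can sheathe such a cathode in bubbles, changing the field at both needles by an unknown amount. Overnight detachment and repopulation can also shrink lesions. If fibroblasts reclaim a fifth of the radius and carcinoma cells reclaim none, equally sensitive lines will appear about 25% apart. We will therefore base the decision on new exposures.

1. We will use a 1.2-mm cathode and a 0.5-mm anode, spaced 2.2 mm center to center. Any run with bubbling will be redone under gas-free conditions.

2. We will simulate that assembly at 1 V with the actual well and fill depth, extracting the field 5 µm above the floor.

3. Both lines will be pulsed in medium with 25 mM HEPES, at voltages that place borders 0.3–1 mm from the anode.

4. Propidium staining is provisionally set at 2–4 hours. Separate wells spanning the first 24 hours will identify each line's largest lesion after resealing, and that time will be used, since one line may die more slowly.

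5. The radius r will run from the anode center to the border, perpendicular to the line connecting the electrodes. We will exclude the cathode region because cells may peel there.

6. Each threshold will equal the applied voltage times the simulated field per volt at r. A second voltage must shift the border without changing the threshold, and a thermochromic sheet under the tips will test for heating.

7. We will report a selective range only if the fibroblast threshold exceeds the carcinoma threshold by more than the uncertainty in their difference. That range will apply to this pulse duration, count, and rate, and will need its own validation in tissue.

These precautions have not worked uniformly across labs, and the electrode dimensions rest on thin evidence. The operator should inspect the strongest train for gas and review both time courses before the funding decision.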